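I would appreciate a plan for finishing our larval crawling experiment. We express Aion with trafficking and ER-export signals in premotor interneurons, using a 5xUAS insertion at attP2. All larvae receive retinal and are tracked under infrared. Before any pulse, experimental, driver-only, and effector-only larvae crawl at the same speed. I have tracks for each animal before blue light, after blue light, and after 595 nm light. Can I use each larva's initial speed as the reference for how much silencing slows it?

A before-and-after comparison gives a fair measure of silencing when the animal behaves normally beforehand. Aion with these signals can violate that condition when strongly expressed, as at 20xUAS, by impairing behavior before the channel is deliberately opened. Your line uses 5xUAS and, decisively, starts at the same speed as both genetic controls. You can use initial speed as planned.

1. Calculate each larva's mean speed over equally long windows before opening, after opening, and after closing. Leave out the immediate startle after each pulse, using the same rule for every genotype.

2. Subtract the speed after opening from the initial speed to get that animal's slowing.

3. Compare this slowing with the same quantity in both control genotypes, because larvae respond to blue light on their own. Report the differences with confidence intervals, treating each larva as one observation.

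4. Show whether speed returns toward its initial value after the 595 nm light.

Keep the current line and analyze the tracks you already have. Nothing here calls for lowering expression.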